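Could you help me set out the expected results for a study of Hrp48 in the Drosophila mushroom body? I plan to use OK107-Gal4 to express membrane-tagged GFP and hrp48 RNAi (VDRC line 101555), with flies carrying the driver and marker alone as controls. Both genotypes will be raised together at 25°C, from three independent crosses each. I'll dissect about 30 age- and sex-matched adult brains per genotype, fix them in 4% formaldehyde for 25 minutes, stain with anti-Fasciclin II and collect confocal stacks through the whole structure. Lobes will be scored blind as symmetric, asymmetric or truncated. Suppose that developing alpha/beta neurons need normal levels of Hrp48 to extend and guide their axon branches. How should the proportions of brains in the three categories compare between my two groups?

OK107-Gal4 is active in the mushroom body lineages from early development, so the hairpin is already being expressed when alpha/beta neurons are born, mainly during the pupal stage. Each of their axons normally splits into a dorsal alpha branch and a medial beta branch, both strongly labelled by Fasciclin II. Branches that stall give truncated lobes, while branches that take the wrong route leave one lobe thin or missing and often thicken the other, giving asymmetry.

A long hairpin can also silence unintended genes or disturb neurons nonspecifically, which driver-only controls would not reveal. To overturn your prediction, however, such effects would have to cancel the defects caused by losing Hrp48, and they are much more likely to add to them. They bear on later proving the cause, through rescue or a second hairpin, but leave the expected direction unchanged.

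You should therefore expect a smaller proportion of symmetric brains in the RNAi group, and larger proportions of both asymmetric and truncated ones. Nearly all controls should have symmetric, full-length lobes. Because knockdown is partial, some RNAi brains, perhaps many, will look normal, and the two hemispheres may differ. The exact percentages cannot be predicted, but asymmetry should dominate if guidance is more sensitive to Hrp48 levels, and truncation if extension is. The shift should run the same way in all three crosses.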